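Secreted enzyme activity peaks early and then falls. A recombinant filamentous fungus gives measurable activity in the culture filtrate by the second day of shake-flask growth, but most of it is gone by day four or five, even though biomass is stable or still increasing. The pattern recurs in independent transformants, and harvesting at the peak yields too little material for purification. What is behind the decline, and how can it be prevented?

The most likely cause is degradation by the fungus's own secreted proteases, which rise as the pH drifts and readily available nitrogen or carbon runs out. The pH shift may also inactivate the enzyme directly, and exhaustion of the inducing sugar stops it being replaced.

To tell these apart, record pH and residual sugar daily, and incubate day two filtrate overnight at culture temperature with fresh late filtrate, boiled late filtrate, or buffer at the late pH. Loss only with unboiled filtrate points to proteases, especially if pepstatin plus PMSF protects it. Loss in buffer means the enzyme is unstable under those conditions. If it survives all three, check for binding to the mycelium with a salt wash.

For the next run, hold the pH near 6, if the enzyme tolerates it, with 100 mM MES or phosphate. Feed the carbon source at 5 to 10 g/L daily from day two, keep ammonium available, and add 0.5 to 1% casamino acids or peptone. Lowering the temperature to about 25 °C often helps too. Check the pH daily, since acid producers can overwhelm the buffer.

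If the decline persists, use a pH-controlled fermenter or a protease-deficient host, such as a prtT deletion in Aspergillus. Autoclaved soy protein at 5 g/L or skim milk at 7.5 g/L can keep manganese peroxidase accumulating even in such an A. niger host, possibly by diverting residual proteases. This may not carry over to your system and complicates purification, so compare with unsupplemented flasks first. Meanwhile, you can harvest at the peak, resuspend the mycelium in fresh medium and harvest again, pooling the chilled filtrates with inhibitors and concentrating by ultrafiltration.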